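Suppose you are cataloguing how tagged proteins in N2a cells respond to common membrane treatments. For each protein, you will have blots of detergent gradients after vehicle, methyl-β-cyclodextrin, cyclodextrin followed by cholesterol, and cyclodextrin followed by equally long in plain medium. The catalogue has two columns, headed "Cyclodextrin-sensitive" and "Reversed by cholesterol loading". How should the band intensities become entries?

Within the linear range, band intensity tracks protein amount, so the floating share is F = buoyant signal / total signal. Sensitivity is then F(vehicle) − F(treated). Loading and plain recovery take equal time, so loading contributes F(loaded) − F(recovered).

Blaming cholesterol loss would take more. Mild cyclodextrin can shift N2a proteins while bulk cholesterol holds and other lipids' shares fall, although labs' results vary and you would check your own lipids. Your columns record only responses to treatment.

Calculate both differences across three independent experiments, and enter "yes" wherever the difference is reliably positive.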